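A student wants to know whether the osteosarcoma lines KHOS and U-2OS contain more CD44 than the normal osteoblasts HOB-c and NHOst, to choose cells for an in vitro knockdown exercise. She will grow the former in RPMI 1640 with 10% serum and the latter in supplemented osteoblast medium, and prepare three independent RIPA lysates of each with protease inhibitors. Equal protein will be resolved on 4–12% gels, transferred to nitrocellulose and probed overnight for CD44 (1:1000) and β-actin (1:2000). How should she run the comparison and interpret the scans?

CD44 levels in cultured lines might differ from those in patients' tumours, but that would matter only for a claim about tumours. She will do her knockdown in these cultured cells, so what they contain in their usual media is exactly what she needs to measure.

She should harvest all four at similar confluence, use early-passage osteoblasts, and measure protein with a detergent-compatible assay such as BCA. Each gel should carry one independent lysate of every cell type, at roughly 20 μg per lane. After checking transfer with Ponceau S, she should probe and scan at exposures where neither CD44 nor actin is saturated.

Standard CD44 runs as a broad glycosylated band at roughly 80–95 kDa, with any variant forms higher, and actin runs at about 42 kDa. She should quantify the same CD44 region in every lane, subtract background and divide by actin, using total protein instead if actin differs consistently between cell types. She can then express each value relative to the osteoblast mean on that blot and plot all three replicates.

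If KHOS or U-2OS exceeds both osteoblast cultures consistently, by more than the replicate scatter, it contains more CD44 per unit protein under these growth conditions. She should choose the line with the strongest reproducible signal, using both if they are similar, because that gives the clearest range for seeing knockdown.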